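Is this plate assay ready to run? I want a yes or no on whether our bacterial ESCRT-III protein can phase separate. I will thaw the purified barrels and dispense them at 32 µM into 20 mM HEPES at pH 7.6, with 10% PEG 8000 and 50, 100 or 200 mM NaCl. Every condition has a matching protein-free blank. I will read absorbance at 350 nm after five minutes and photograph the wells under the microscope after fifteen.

Best answer: Background from the PEG is what most readers will query, and your blanks cover it. But every well receives the protein in the same assembled state, so the plate never varies the thing that may matter most.

Assembly can turn a disordered region into part of a rigid wall. So confined, it probably cannot help to form a droplet, and the intact structures simply clump as they are crowded together. With your barrels, expect high absorbance and irregular aggregates. The reader would suggest yes, the photographs would suggest no, and neither would have tested the subunits, which may well be able to condense.

Before running it, add wells in which the barrels are broken up ahead of crowding. For the 100 mM salt condition, premix 64 µM protein with 4 M urea, then combine it with the same volume of 2 M urea, 200 mM NaCl and 20% PEG, both buffered. Do not leave urea out of the second solution, as the final sample needs about 3 M. Verify by light scattering and circular dichroism that this dissociates your batch without unfolding its core. Keep your original wells, and add protein in buffer alone and in urea alone. Finally, give an assembly-defective mutant PEG and salt without urea. Answer yes if both it and the dissociated wild type show spherical droplets.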